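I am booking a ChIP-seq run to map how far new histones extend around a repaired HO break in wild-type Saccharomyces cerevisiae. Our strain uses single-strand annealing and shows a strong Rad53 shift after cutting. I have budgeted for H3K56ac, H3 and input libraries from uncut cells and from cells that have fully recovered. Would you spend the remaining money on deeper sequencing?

Spend it on a nicotinamide arm and more time points. Extra reads cannot recover an acetyl group lost before fixation, and sirtuins appear to clear this one quickly enough to flatten your map, regardless of that Rad53 shift.

Culture cells with and without 25 mM nicotinamide, keeping the inhibitor present from before nucleosomes return until harvest. Verify cutting, repair and Rad53 behavior in both arms. Concentrate collections around the first appearance of repair product, since fully recovered cells may have lost the signal even with treatment.

Make both IPs from one chromatin preparation. In each genomic window, calculate R = (H3K56ac IP/input)/(H3 IP/input) and compare it with the uncut sample. Display the break and undamaged regions separately. Include a spike-in, because scaling to total reads can hide a global acetylation change.

Look for a transient domain unique to the treated break. The evidence covers few conditions and does not predict its width, so locate the peak time by qPCR about 0.6 kb from the cut before making libraries.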